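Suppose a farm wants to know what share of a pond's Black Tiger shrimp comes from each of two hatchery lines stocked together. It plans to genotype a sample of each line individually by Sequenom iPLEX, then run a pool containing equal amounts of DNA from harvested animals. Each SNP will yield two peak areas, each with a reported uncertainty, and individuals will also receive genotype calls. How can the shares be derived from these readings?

If line 1 supplies a share w, the pool's B-allele frequency is f = w·f₁ + (1 − w)·f₂, where f₁ and f₂ are the line frequencies. Any distortion in f therefore passes into w.

Ideally, each allele produces a peak proportional to its abundance, and an AA animal has no B signal. Real homozygotes scatter, perhaps because baseline noise is recorded for the missing allele. In these shrimp, subtracting each peak's uncertainty can tighten homozygote clusters markedly while hardly shifting heterozygotes, so a raw area ratio keeps scatter you could avoid. For every individual and the pool, start with:

x = area_A − uncertainty_A

y = area_B − uncertainty_B

Exclude weak assays, for example those with x + y below 3, then set remaining negatives to zero. The direction of the point (x, y) expresses the allelic balance. Dividing its angle in radians by a right angle gives:

p = atan2(y, x) / (π/2)

This is not yet a frequency. Even now, homozygote means can lie about a quarter of the scale from 0 or 1. If AA animals averaged 0.2 and heterozygotes 0.5, a heterozygote-only correction would change nothing, and a pool without any B would read 20% B.

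We therefore need three anchors. At each SNP, average p within the called classes to get m_AA, m_AB and m_BB, whose true frequencies are 0, 0.5 and 1. Joining them with straight lines gives:

f = 0.5(p − m_AA)/(m_AB − m_AA), for p ≤ m_AB

f = 0.5 + 0.5(p − m_AB)/(m_BB − m_AB), otherwise.

Clamp f between 0 and 1. Finally, solve the mixture equation by least squares across SNPs with well-separated clusters:

w = Σ(f − f₂)(f₁ − f₂) / Σ(f₁ − f₂)²

Report w, bounded by 0 and 1, as line 1's share and the remainder as line 2's.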